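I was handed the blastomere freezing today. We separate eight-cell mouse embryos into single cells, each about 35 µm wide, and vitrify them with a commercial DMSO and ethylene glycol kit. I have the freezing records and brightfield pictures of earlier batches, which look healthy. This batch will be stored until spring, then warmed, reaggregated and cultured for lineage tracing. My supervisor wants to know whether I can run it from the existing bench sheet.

Single blastomeres in a strong cryoprotectant mixture make me pause, because I would question that for electron tomography. There, the additives reduce contrast between protein and solvent and make particles harder to align, even when the ice looks perfect. For plunging these cells on grids I would use 2.33% of each agent, roughly a third of what intact embryos get, with 1.75% being too little.

But what happens to my cells next? They get warmed and grown. Nobody will put them in an electron beam, so there is no image contrast to lose. What I need is survival through cooling and warming. A dose that vitrifies a blotted cell in ethane tells me nothing about recovering a living one from a storage carrier, and diluting the kit could let lethal ice form.

I will follow the bench sheet at full strength, keep to its exposure times, load a minimal volume and store under liquid nitrogen. As usual, I will warm one spare carrier through the matching solutions and check survival and division.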